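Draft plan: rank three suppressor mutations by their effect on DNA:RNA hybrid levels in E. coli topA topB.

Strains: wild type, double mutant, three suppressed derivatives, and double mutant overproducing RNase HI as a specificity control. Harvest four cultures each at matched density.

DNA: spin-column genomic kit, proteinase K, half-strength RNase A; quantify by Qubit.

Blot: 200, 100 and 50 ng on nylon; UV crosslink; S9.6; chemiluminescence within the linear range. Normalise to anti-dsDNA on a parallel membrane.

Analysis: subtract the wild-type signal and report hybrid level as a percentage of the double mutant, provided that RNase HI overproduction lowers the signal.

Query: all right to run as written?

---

I'd expect the double mutant to accumulate R-loops, the suppressors to reduce them, and RNase HI overproduction to lower the signal. The replication, dilution series and dsDNA normalisation cover ordinary loading and saturation problems. Some hybrids may be lost during extraction, but identical handling should make that less damaging to a ranking.

Could the blot behave just as expected and still rank the strains wrongly? S9.6 also binds double-stranded RNA. A genomic spin column can retain RNA, and reduced RNase A treatment may leave duplex and highly structured species behind. Neither a DNA-selective Qubit assay nor the dsDNA antibody would reveal them. Simply adding more RNase A is unattractive, since at low salt it attacks hybrids too.

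Subtracting wild type would deal with this if the RNA background were constant. I doubt that it is, because losing both topoisomerases disturbs supercoiling, transcription and growth, plausibly changing antisense and structured RNA levels. Each suppressor could reverse those changes to a different degree.

Does the overproducing strain protect me? Not fully. RNase HI relieves the mutant's underlying defects, so it could lower RNA background along with hybrids. A fall in signal would pass the stated check without showing what the antibody bound in the other samples. I can't tell how large the contamination would be, but it is a credible way to reorder three similar strains.

I wouldn't run it quite as written. I'd treat every DNA preparation with RNase III under conditions that spare hybrids, then split it into aliquots incubated with and without RNase H before blotting. I'd rank the suppressors on the RNase H-sensitive signal, normalised to dsDNA, and keep the rest of the plan.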